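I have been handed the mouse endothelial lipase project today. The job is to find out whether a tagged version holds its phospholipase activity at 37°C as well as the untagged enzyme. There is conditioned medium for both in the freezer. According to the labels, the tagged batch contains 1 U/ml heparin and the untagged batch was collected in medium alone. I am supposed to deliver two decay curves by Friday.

I could end up blaming the tag for something heparin did. That dose can cut the soluble human enzyme's half-life from around 25 minutes to around 15, and normalizing to time zero would leave the difference intact. The evidence is thin and may not hold for mouse, so I will test it. I will collect both versions without heparin, split each into portions with and without 1 U/ml, and sample over an hour at 37°C. Fitting ln(activity) against time gives half-life = −ln(2)/slope. I will compare the constructs only at equal heparin.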